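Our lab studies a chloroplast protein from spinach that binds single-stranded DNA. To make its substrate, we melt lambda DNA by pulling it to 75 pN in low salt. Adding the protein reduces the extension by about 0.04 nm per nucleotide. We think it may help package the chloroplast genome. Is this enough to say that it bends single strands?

Not yet. The peeled strand usually stays attached, and a protein that ties it to the taut strand divides the tension between them, shortening the tether without bending anything. From a bare single-strand curve in your buffer, subtract the extension at 37.5 pN from that at 75 pN. Expect roughly 0.05 nm/nt, so partial coupling could explain your whole signal. Then tether one strand by both ends, digest its partner, and repeat at the same force, buffer and protein coverage. Base any bending claim on that substrate, measured across several forces.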